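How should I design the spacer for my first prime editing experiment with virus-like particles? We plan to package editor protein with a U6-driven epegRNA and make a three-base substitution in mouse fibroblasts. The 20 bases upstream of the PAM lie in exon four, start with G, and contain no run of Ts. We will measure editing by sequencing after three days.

Best answer: With a small, transient dose, it pays to ask whether satisfying the promoter will force you to alter the product. U6 prefers to start on G, so people often tack one on. In particles, the resulting 21-nucleotide spacer can edit several times less well, probably because the overhang hampers loading of a guide that cannot be replenished.

That penalty requires an extra base, and your target gives you no reason to add one. Its own first nucleotide is already the one that U6 prefers, so there are no alternative starts to compare. Use those 20 bases unchanged, cloned in the ordinary way with their native G as the first transcribed nucleotide.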